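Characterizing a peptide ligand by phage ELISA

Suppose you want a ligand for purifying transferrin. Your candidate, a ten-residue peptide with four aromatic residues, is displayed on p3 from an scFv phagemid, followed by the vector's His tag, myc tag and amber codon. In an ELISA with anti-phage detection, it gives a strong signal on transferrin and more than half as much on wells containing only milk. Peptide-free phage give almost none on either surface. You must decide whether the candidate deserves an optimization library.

Retest the peptide on a minimal spacer before deciding. Antibody phagemids often put about 25 residues of tags and spacers ahead of p3, and a selective hydrophobic peptide can bind blocked wells when joined to such a linker. Clean peptide-free phage show only that the vector is not sticky alone, while extra blockers still test the same fusion.

1. Delete the tags and intervening amber codon by inverse PCR, leaving signal peptide, peptide, three alanines and p3. Anti-phage detection needs no tag. Do not add a flexible linker by habit.
2. Match the virion concentrations of the long and short versions. Run dilution series on transferrin and milk-only wells, including peptide-free phage for both vectors.
3. If background falls and transferrin binding persists, keep the peptide in the short vector. If background remains, investigate binding to plastic or milk components. Lengthen the spacer only if target binding is lost.
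4. Build the library by fixing essential residues and randomizing tolerant ones. Hold the first residue constant, as glycine if tolerated, to limit signal cleavage bias.
5. Run two independent single-round selections to limit growth bias, and deep-sequence the input and eluates. Rank whole peptides by enrichment, which is eluate frequency divided by input frequency.
6. Confirm reproducible hits by ELISA, since highly enriched clones can bind poorly.
7. Check selectivity with synthetic peptides on the purification resin. Include earlier leads, because rankings can reverse between formats.

The evidence for this spacer is narrow, so let step 2 decide for your peptide. Whether length, tag composition or the amber codon is responsible remains unresolved. Three alanines are a starting point that will not rescue an intrinsically sticky peptide and may not suit folded domains or recessed sites.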